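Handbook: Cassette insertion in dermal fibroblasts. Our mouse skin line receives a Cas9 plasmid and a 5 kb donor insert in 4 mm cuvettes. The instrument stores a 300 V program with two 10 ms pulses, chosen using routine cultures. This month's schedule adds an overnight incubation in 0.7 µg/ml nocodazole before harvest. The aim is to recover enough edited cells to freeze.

1. Arrest for 15 hours and start at 250 V, because arrested fibroblasts are fragile and the stored program can kill most.
2. Compare 225, 250 and 300 V on arrested cells, keeping whichever leaves the most live transfected cells, because tolerance varies.
3. Consider instead pulsing untreated cells normally with 70 µg/ml nocodazole in the cuvette. Pretreatment barely improves knock-in, whereas this may roughly quadruple the apparent rate.
4. Check any gain against matched DMSO and sequence both junctions, since support comes from one reporter line and results elsewhere are mixed.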